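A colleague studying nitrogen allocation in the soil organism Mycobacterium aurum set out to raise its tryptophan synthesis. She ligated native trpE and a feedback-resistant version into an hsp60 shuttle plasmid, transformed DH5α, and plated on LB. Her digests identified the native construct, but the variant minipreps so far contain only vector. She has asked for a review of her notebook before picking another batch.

Another batch is unlikely to help. Obtaining the native construct suggests that her technique works and that DH5α is selecting against the variant. E. coli expresses genes from hsp60, and uncontrolled TrpE may upset chorismate metabolism despite rich medium and the lack of its mycobacterial partner subunit.

She should repeat the ligation with dephosphorylated vector, desalt it into water, and electroporate most of it directly into M. aurum under her usual conditions. Because yields will be low, the whole recovery should go onto selective plates, with a vector-only control to guide screening.

Verification must also avoid E. coli. She should identify clones by vector-insert junction PCR, then digest and sequence amplified DNA covering the promoter and complete gene. Without tryptophan, a functional variant should tolerate fluoro-anthranilate better than either native-gene or empty-vector controls.

This advice rests on little evidence and is extrapolated to her species. Giving DH5α a small share of the same ligation provides a check, since intact clones appearing only in M. aurum would support the diagnosis.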